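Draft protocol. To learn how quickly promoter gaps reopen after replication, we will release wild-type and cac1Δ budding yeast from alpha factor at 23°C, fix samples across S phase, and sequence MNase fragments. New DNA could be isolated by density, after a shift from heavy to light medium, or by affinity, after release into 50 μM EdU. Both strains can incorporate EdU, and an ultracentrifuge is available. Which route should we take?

Comments. One route puts a chemical tag into the very structure whose natural behaviour you want. Living cells can react to a tag, and if every culture receives it, none shows the undisturbed process. In mice, strong expression of slow calcium indicators makes dentate gyrus neurons more excitable and can cause seizures, so the activity sensor changes the activity.

Here the tag is EdU. Nobody could deduce which strain would react, but stress confined to the mutant could make promoters seem to need CAF-1 for reopening when their replication had merely been held up.

EdU at 50 μM, which wild type tolerates, can indeed activate the checkpoint and severely impede S phase in cac1Δ. The evidence is qualitative and the cause unknown, but equal dosing cannot be assumed fair. Use density for both strains.

1. Grow cells in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy.
2. Arrest for 90 minutes, hold for 60 more in light medium with alpha factor, and release without EdU.
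3. Separate MNase-digested DNA on CsCl gradients, and sequence the heavy-light and heavy-heavy fractions.
4. Confirm that early heavy-light reads spread similarly from origins in both strains before comparing promoters.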